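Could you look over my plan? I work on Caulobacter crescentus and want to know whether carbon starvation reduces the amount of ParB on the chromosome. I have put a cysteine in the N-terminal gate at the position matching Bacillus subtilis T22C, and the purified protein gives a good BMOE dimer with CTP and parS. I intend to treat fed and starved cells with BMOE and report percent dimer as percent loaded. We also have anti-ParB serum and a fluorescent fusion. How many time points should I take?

Change the assay before choosing time points. Your dimer reports gates that are closed now, and loaded ParB need not stay closed. In B. subtilis, the cellular dimer is barely detectable despite bright foci, presumably because CTP hydrolysis leaves much of the localized protein open. Blocking hydrolysis restores the band, but clamps then close largely without parS. Caulobacter needs its own test, so build the experiment on direct measurements.

1. Run ChIP-qPCR with your serum on fed and starved cells carrying hydrolysis-proficient ParB.
2. Calculate recovery relative to input at the parS cluster, its flanks and a distant locus. Since segregation through parS is essential here, a deletion baseline may be impractical, so include a preimmune control.
3. For totals, integrate background-subtracted ChIP-seq signal across the entire enriched region, ideally with a spike-in. Report relative occupancy.
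4. Check the trend by imaging the fraction of fluorescence in foci.

If gate conformation also interests you, first see whether cross-linking separates cells with normal ParB from a control unable to recognize parS.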